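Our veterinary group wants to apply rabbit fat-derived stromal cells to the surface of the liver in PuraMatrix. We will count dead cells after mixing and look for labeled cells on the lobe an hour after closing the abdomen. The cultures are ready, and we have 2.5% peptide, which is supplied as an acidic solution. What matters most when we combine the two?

Start without adding base. NaOH makes this peptide clump and raises cell death. Sonicating the clumps brings viability back, but yields a coat that adheres to slides while quickly disappearing from a beating heart.

Instead, combine untreated peptide with cells in Hanks' balanced salt solution immediately before application, aiming for 0.8–1.0% final peptide. Other stromal cells handle the resulting pH 4–5 for an hour.

Your cells and organ are untested, so compare death with saline controls at 10 and 60 minutes, and judge adhesion on the living liver.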